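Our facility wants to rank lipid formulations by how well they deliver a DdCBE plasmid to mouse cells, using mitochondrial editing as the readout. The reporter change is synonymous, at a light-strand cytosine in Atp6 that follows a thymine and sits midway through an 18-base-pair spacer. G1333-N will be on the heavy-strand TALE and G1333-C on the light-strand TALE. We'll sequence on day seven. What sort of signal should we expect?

Selection against edited cells would worry most people, but your change leaves the protein intact.

The less visible issue is that your readout depends on an enzyme whose halves have two possible placements. These can act unequally on the two strands, probably because each presents the enzyme to the helix differently. With the unfavourable one, plenty of enzyme can arrive and still leave little trace.

The observed preference for this split puts your design on the unfavourable side, since G1333-C is on the TALE recognizing the reporter cytosine's own strand. Expect a weaker signal than you could have. Every formulation would share that handicap, but the poorer ones might become indistinguishable from no delivery.

Before screening, attach G1333-C to the TALE recognizing the opposite, heavy strand, and G1333-N to the light-strand TALE. The rule has been little tested on light-strand cytosines, so compare both orientations using one formulation, sequencing sorted cells after a week, and keep the better. If you also need clean mitochondrial genomes, a 3′ hammerhead ribozyme, T2A linkage or both can lower expression and bring off-target editing near background. Settle that before ranking, because it may shrink your signal too.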